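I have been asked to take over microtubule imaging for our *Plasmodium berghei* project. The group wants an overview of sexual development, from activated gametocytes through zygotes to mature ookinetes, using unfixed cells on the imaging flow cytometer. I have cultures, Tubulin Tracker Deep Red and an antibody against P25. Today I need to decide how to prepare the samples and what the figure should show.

My first instinct is to stain everything identically and expect the ookinetes to be brightest. But that assumes the probe enters every stage. Activating males and 4-hour zygotes label directly, whereas intact day-old ookinetes hardly label at all. My figure would suggest that microtubules vanish just when the array is complete.

So the 24-hour sample needs its own preparation. I will partially permeabilize it with 250 µg/mL lysophosphatidylcholine for 2 minutes, wash that away, and only then add antibody and 1:2000 dye for 45 minutes at room temperature. Anything harvested by 4 hours can skip the treatment. Intermediate ages I will try both ways.

How sure am I? The evidence is sparse and other labs do not consistently see this, so I need untreated ookinetes alongside to learn whether treatment really uncovers peripheral staining here.

I should still expect unlabeled cells. I will define populations from P25 and shape and give the share that stains. The figure will show where the signal lies at each stage, since unequal entry prevents me from converting brightness into polymer.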